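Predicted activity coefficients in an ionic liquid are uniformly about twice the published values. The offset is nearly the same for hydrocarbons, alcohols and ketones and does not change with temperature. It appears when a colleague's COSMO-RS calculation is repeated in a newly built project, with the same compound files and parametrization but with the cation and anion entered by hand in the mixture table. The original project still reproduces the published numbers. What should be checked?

Check the mole fraction convention first. Entering the cation and anion separately makes the program count each ion pair as two molecules, whereas published values normally count it as one. At infinite dilution, this makes the calculated activity coefficient exactly twice as large for every solute at every temperature. The original project probably defines the ionic liquid as a salt or converts the results afterwards.

To confirm it, subtract the old ln gamma from the new one for a few solutes. A constant difference of 0.693 effectively settles it. You can then fix it in either of two ways:

- Keep the separate ions, each at a mole fraction of 0.5, and divide the limiting activity coefficients by two.
- Define the liquid through the ionic liquid or salt option, copying the original project's settings. Check which basis the output uses so that you don't convert twice.

At finite concentration, divide by (2 - x) instead, where x is the solute mole fraction on the ion-pair basis. These conversions assume a 1:1 salt.

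If the difference isn't quite 0.693, compare the two input files, looking for unequal ion fractions or conformers omitted during manual entry. Failing that, copy the working project and swap in your solutes.

Selectivities at infinite dilution are unaffected because the factor cancels, but capacities need correcting.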